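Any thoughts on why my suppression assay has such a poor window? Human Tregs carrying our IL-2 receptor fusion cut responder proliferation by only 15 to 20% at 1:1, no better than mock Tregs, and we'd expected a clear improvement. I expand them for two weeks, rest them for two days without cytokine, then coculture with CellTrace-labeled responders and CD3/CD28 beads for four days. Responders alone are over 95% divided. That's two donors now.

My best bet is that the responders are overstimulated. At over 95% divided, even good Tregs struggle to suppress, and weak suppression by mock cells also points to a shared problem.

1. The beads are probably too strong. Titrate from one bead per 2 responders to one per 32, aiming for 50 to 70% divided, and remove leftover expansion beads.
2. Two days without cytokine may be damaging the Tregs, especially the mocks. Rest overnight instead, and plate by live count.
3. The cultures may have lost purity during expansion. Check FOXP3, Helios and the transduced fraction on assay day. Sort more stringently if FOXP3 is below about 80%, and enrich for the construct if needed.

First, reanalyze your existing files by division index, which can reveal suppression that percent divided hides. Make sure unlabeled Tregs aren't being counted as divided responders, and give them a second dye next time.

Then cross three bead doses with Treg:responder ratios from 1:1 to 1:16, reading at days three and four. If mock suppression recovers with fewer beads, you have your answer. Otherwise, try soluble anti-CD3 with irradiated antigen-presenting cells.

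The fusion could still match mock in a working assay, because responders supply IL-2 to both. Its advantage may be persistence, so also compare survival, FOXP3 and suppression after five to seven days without IL-2.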